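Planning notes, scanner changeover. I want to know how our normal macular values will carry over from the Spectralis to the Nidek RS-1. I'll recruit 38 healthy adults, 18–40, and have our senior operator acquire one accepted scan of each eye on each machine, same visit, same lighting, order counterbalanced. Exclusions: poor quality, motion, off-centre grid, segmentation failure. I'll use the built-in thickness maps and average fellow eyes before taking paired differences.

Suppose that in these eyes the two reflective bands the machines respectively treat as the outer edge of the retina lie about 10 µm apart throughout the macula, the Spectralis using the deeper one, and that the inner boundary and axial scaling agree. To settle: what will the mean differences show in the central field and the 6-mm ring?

Each machine reports the distance from the same inner surface to its own chosen outer band, so I start with an extra 10 µm of tissue in every Spectralis measurement. Averaging over a field, and then over fellow eyes, preserves a constant offset. What else could my handling add?

Moving someone between chin rests changes head tilt, beam entry and grid placement, and I wonder whether that noise could masquerade as disagreement, particularly in the outer ring. If paired differences have a standard deviation of roughly 3–5 µm, 38 people give a standard error of about 0.5–0.8 µm. Scatter would have to be around 30 µm to blur the offset seriously, which is implausible for accepted scans of healthy eyes. The outer ring also averages a large, gently sloping area, and counterbalancing deals with drift from tear-film drying or fatigue.

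The built-in grids also do more than label the map, since each assumes a conversion from scan angle to retinal distance. A mismatch of a few percent would include slightly different amounts of foveal wall or thinner periphery. That would not average away, but I estimate it at only a micrometre or two, and I am already excluding off-centre grids.

I therefore expect the Spectralis to read about 10 µm thicker than the RS-1 in both the central field and the 6-mm ring, roughly 3–4% in each. Our normal means should carry over by subtracting about 10 µm, with the measured zonal differences refining that figure and the limits of agreement showing how well it holds for individuals.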